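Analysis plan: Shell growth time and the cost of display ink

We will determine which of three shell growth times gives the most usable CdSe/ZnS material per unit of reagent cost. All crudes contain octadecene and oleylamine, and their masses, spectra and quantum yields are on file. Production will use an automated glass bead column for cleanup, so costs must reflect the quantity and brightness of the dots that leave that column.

The ranking depends on reliable capture, since column losses would otherwise be blamed on synthesis. We will therefore load every crude with methanol. The oil then remains a separate phase that coats the beads and retains the dots. Loading with ethanol, as in a centrifuge workup, would leave less oil on the bed and form agglomerates with no grip of their own.

1. We will shake each crude with beads and candidate solvents under ultraviolet light, confirming that methanol gives fluorescent beads rather than flocs or droplets.
2. We will pack 24 mL with nonporous, octadecyl-silanized 70–110 μm beads and determine VE, the volume eluting 99.5% of a dye pulse's integrated signal.
3. After methanol conditioning, 2 mL of crude will enter with methanol at no more than 10 mL/min. The band must stay within three quarters of the bed. Breakthrough will prompt a wetting check and a smaller load.
4. Washing will use 2 VE of methanol followed by 0.5 VE of ethanol, which extracts more efficiently. Outlet fluorescence will prompt a shorter ethanol wash.
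5. We will elute with hexane and collect by fluorescence.

Recovery will be (product absorbance × product volume)/(feed absorbance × feed volume), using dilution-corrected first-exciton peaks. Removal will be the waste residue mass, after overnight drying at 100 °C, divided by crude mass. We will also measure quantum yield and quantify residual ligands by gas chromatography. Batches meeting the ink specification will be ranked by reagent cost per amount of recovered dots.

For budgeting, we will assume that about four fifths of the dots are recovered and about four fifths of the crude mass is removed, similar to one precipitation and spin. These expectations rest on thin evidence from a single formulation, so we will repeat each purification and use our own values in the ranking.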